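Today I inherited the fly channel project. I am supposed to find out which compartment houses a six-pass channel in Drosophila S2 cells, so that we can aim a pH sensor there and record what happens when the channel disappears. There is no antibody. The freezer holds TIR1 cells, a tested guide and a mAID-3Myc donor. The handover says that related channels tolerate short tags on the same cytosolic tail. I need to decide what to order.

A multipass protein carrying a degron can sit mostly in the wrong compartment while its cells grow perfectly well. Tolerance of short tags does not rule that out. If I stain only this fusion, I could aim our sensor at an organelle that the channel normally just passes through.

So I will order a second donor with only 3Myc, keeping the arms, linker and untranslated region, and edit the same cells in parallel. That line will choose the sensor's destination. I will stain it across cell-cycle stages beside untreated degron cells, with endoplasmic reticulum, Golgi and endosomal markers, then blot both for processing differences.

If they conflict, I will lean toward 3Myc and test another insertion site, since small tags can mislead too. I can still deplete with the degron if untreated cells behave normally, clearance is efficient, degron-free channel rescues and RNA interference agrees. Recordings will need untreated degron and auxin-treated parental controls.

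The evidence behind this worry is thin and may not extend to flies. My paired lines will test it here.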